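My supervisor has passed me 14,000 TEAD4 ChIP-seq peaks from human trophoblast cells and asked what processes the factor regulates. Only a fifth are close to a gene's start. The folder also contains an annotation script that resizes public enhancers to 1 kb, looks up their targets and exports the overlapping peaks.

I need to know what happens to peaks that overlap nothing. This script loses them, and that is the biggest thing to fix. Public links are too patchy for their absence to mean that a site is inactive. I'll add a last pass giving each leftover peak to whichever gene starts nearest. Without that pass, I have no reason to expect better enrichment than distance alone would give me.

The resizing goes too. It credits neighboring DNA with an enhancer's targets, and it harms much more often than it helps.

The lookup is worth saving, since enhancers can bypass adjacent genes. I'll feed it DNase sites and CAGE enhancers from multiple cell types, with the union of ChIA-PET contacts and both assays' correlation links, and permit multiple targets. The 5 kb on either side of each start site stays reserved for nearest-gene assignment.

Then I'll recompute each gene's total assigned length and run Poly-Enrich. If my supervisor later wants to pursue one particular target, I'll need stricter evidence from trophoblasts.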